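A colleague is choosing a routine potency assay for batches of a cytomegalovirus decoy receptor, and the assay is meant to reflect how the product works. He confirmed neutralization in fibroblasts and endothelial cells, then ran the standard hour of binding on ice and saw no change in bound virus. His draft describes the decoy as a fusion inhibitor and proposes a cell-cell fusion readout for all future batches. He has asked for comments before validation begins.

The choice of assay depends on a claim that has not yet been tested. Cytomegalovirus on ice may be held mainly by heparan sulfate, and a decoy that ignores this tether can still cut retention at 37°C by half or more. If that is happening, a fusion readout could overlook an important activity of the product.

I would require the following before validation, in both cell types, because the dominant effect may differ between them.

Prepare virus with buffer, a neutralizing decoy concentration, or a matched inactive protein, allowing two hours at 37°C. Draw the infectivity and both binding measurements from these same mixtures. Repeat the 60–90 minute incubation on ice, with washing and fixation, and regard any heparin control as a check on tethering alone.

The essential addition is a 20-minute exposure directly at 37°C, followed by 100 minutes in replacement medium containing the same treatment. Fix without protease stripping and count external and internal particles together. Express particles per cell relative to control as A. Using separate capsid and envelope labels, express the envelope-free capsid fraction relative to control as P. Genome qPCR could supply A but not P.

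If cold binding remains normal and A is low, the potency assay should capture stable attachment. If A is near one and P is low, a penetration readout is justified. If both fall, it should cover both. Check also whether A × P approaches relative infection, since much lower infection leaves some activity unexplained.

As supporting work, add decoy after cold binding, warm the cells and apply a short polyethylene glycol pulse. Recovery of infection without a rise in controls would implicate fusion or prior uptake, but would not rule out an attachment effect.

The precedent for my concern is one inhibitor, measured with differing timing and labels. He should therefore match labels across arms and take early time points to check for degradation. Meanwhile, the draft should read, "Binding on ice was not reduced; stable attachment at 37°C was not tested."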